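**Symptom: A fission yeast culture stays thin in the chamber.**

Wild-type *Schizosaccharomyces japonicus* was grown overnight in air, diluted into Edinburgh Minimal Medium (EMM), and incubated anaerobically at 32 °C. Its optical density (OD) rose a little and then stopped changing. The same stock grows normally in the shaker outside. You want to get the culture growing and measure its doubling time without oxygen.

**Interpretation.** Adding ergosterol is tempting, but this species uses hopanoids instead and needs no sterol supplement. It can grow about as fast anaerobically as aerobically in EMM at 37 °C. However, EMM does not work in every laboratory, and the cause is untested, so do not assume that warming the incubator will fix it. The initial rise proves little, because lipids made in air can support a few divisions.

**Action.** Test the medium at your working temperature.

1. Start overnight cultures in air at 30 °C, using both EMM and yeast extract with supplements (YES).
2. In the chamber, transfer each into an oxygen-purged batch of its own medium. Let these precultures finish exponential growth, and record any that stall.
3. Use them to inoculate fresh anaerobic flasks at 32 °C. Run both media in air too.
4. Take *S. pombe* through the same transfers as a negative control.

**Diagnosis.**

- If *S. pombe* keeps growing in the chamber, look for oxygen contamination.
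- If anaerobic YES fails, your positive control has failed, so check the inoculum and setup.
- If aerobic EMM and anaerobic YES grow but anaerobic EMM does not, the failure is specific to that medium under your conditions.

**Remedy.** In the last case, switch to YES. If you need a defined medium, supplement amino-acid-free yeast nitrogen base with glucose (111 mM), potassium hydrogen phthalate (14.7 mM), disodium hydrogen phosphate (15.5 mM), adenine (93.75 mg/l), and uracil, histidine and leucine (75 mg/l each). Keep every ingredient, since this is the tested formulation. Neither alternative requires ergosterol or Tween 80.

Repeat the precultures in the replacement medium, then fit ln(OD) against time over exponential phase. Divide ln(2) by the slope to get the doubling time.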